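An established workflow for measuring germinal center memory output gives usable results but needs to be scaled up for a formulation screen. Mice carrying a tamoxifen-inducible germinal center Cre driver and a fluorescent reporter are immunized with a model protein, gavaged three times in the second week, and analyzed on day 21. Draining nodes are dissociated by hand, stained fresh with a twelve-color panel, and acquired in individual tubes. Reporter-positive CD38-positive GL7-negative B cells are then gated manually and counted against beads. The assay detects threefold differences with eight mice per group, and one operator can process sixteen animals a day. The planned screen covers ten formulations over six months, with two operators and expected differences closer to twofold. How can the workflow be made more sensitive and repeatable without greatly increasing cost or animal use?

I would run the screen in randomized blocks and concentrate on reducing handling variation. Detecting twofold instead of threefold differences with eight mice requires cutting the log-scale standard deviation by nearly 40%. Otherwise, you need about twenty per group.

First, have both operators process split suspensions and gate the same files. If they disagree substantially, standardization should pay off. Move to 96-well staining with one master mix, reserve single reagent lots, fix the dissociation procedure, and use bead-based cytometer targets and a blinded gating template. Acquire most of each sample, aiming for at least 400 memory cells, which gives 5% counting error.

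If variation is mostly between mice, focus on injection technique, complete node recovery, and weight-based tamoxifen at fixed times. Reporter labeling among GC B cells provides a free check on induction. A fluorescent antigen probe excludes memory from unrelated GCs, but can favor GC-independent cells, so keep it secondary.

If your driver is S1pr2-CreERT2, it can also label activated B cells that become memory outside GCs, blurring differences in GC output. This may not hold everywhere, so check for a large IgD-positive, CD80-low fraction. Report switched counts alongside totals, as they are purer but miss unswitched GC-derived cells. Fuller separation takes a division-history reporter.

Each block could hold one mouse per formulation plus two reference mice, matched for age and sex and handled by one operator. Eight blocks use 96 animals. Analyze log counts with block as a factor, comparing each formulation with the reference.

Treat the screen as a ranking, then confirm the best two or three in a fresh, properly powered cohort. If animal numbers are tight, screen with five blocks and save the rest for confirmation.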